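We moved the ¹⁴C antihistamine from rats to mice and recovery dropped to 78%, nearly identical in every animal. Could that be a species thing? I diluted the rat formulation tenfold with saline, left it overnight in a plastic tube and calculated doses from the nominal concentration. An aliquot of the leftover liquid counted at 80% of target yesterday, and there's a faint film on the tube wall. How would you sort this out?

This looks like underdosing rather than a species difference. If the mice received 80% of nominal, your 78% becomes about 98% recovery. The saline probably diluted the cosolvent enough for drug to precipitate overnight, with adsorption to the plastic possibly adding to it.

To confirm, remove and measure the remaining liquid, rinse the tube twice with methanol or ethanol, and count the rinses. They should hold roughly a fifth of the activity you originally added. If they fall short, count the rat stock and check the dilution.

Next time, dilute with the original vehicle, provided mice tolerate it at your dose volume, and prepare it just before dosing. Try a small batch first in both glass and low-binding plastic, counting at zero and four hours, before and after centrifuging. A drop on spinning means precipitation, which calls for more cosolvent or 10 to 20% hydroxypropyl beta-cyclodextrin. A loss in only one container means adsorption, so use the other.

On the day, dispense mock doses through the actual syringe and needle at the start, middle and end, and calculate each dose from those counts and syringe weights. Your existing study is probably usable at the corrected dose, as long as you note that the concentration was measured afterwards.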